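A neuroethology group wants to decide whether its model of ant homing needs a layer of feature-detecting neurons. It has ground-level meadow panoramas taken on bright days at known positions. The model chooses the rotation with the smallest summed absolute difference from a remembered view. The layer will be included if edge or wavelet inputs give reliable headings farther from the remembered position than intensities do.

Start with the mismatch D(θ) = Σ|C(x + θ, y) − R(x, y)|, where C is the current view and R the remembered one. Let sky have intensity s, vegetation average v, and two terrain pixels typically differ by d. If N pixel pairs put sky against vegetation and M put terrain against terrain, then D ≈ N|s − v| + Md.

When |s − v| greatly exceeds d, minimising D mostly means aligning silhouettes. Angular shift falls with distance, so large nearby silhouettes are the least stable guides.

Setting sky to zero in both views changes that weight from |s − v| to v. This is a reduction when v < s/2, so check the intensities as well as the mask. Edges and wavelet details already map uniform sky to zero, which gives them sky removal for free.

The layer is therefore justified by this test only if it beats sky-zeroed pixels. At 1°/px, those can match edges and surpass wavelets even when raw pixels come last. Compare the displacements where 10% of locations err by over 22.5°, at 0.5, 1, 2 and 4°/px. Expect any wavelet benefit from fine distant detail, which smoothing removes.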